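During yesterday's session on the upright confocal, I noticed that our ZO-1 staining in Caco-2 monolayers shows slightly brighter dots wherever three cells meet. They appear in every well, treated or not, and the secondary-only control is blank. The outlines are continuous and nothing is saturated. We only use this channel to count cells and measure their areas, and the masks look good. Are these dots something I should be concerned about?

No, those dots are normal. They mark tricellular junctions, where three tight junctions converge and extend a little deeper, so ZO-1 often looks brighter there, particularly in projections. Seeing them in every well, with continuous outlines and a blank secondary-only control, fits a healthy, well-stained monolayer.

Your counts and areas depend on where the boundaries lie, and your masks are already finding them, so carry on with the same staining and analysis.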